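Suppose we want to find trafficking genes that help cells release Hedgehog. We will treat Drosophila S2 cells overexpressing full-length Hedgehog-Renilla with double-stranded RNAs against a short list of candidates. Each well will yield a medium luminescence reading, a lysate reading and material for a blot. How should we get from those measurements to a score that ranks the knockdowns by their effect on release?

Let U be cellular precursor, P be cellular processed fusion, and S be fusion in the medium, where only the processed form is detectable. If both forms emit equal light per molecule, the obvious score is

R = medium activity/lysate activity = S/(P + U).

Release relative to mature protein is S/P. A lysate blot supplies f = P/(P + U), so

R = f × (S/P), and therefore S/P = R/f.

A low R can thus reflect either poor cleavage or poor release. Division corrects the denominator, but it cannot recover mature protein that was never made. Converting U to P consumes cholesterol, whose supply limits the reaction in these cells in ordinary medium. Adding concentrate increases both cleavage and secretion, so the first step belongs in the culture.

Put 4 µL of 250× cholesterol concentrate per mL in every knockdown and control well, and maintain it throughout expression. Precursor may persist, so measure f for each condition from the processed band near 56 kDa and the precursor above it. Rank the candidates by R/f relative to the control RNA.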